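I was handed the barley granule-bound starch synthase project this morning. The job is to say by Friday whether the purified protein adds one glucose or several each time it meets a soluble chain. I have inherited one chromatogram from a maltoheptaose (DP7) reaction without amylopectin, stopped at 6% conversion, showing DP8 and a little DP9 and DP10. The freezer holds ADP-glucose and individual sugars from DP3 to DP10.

I could call anything above the Poisson expectation of 3% multiply extended products processive, but that assumes equal rates. This enzyme speeds up about threefold at DP8, so rebinding alone gives roughly 3 × 0.06/2, or 9%. DP7 sits just below where processivity seems to start, and shorter chains could hide it altogether.

I'll measure rates on all our sugars at subsaturating concentration and build a distributive simulation from them. Then I'll follow DP9 and DP3 side by side, letting DP3's products pass DP8. I'll compare each with the simulation at matched glucose incorporation and answer by length.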